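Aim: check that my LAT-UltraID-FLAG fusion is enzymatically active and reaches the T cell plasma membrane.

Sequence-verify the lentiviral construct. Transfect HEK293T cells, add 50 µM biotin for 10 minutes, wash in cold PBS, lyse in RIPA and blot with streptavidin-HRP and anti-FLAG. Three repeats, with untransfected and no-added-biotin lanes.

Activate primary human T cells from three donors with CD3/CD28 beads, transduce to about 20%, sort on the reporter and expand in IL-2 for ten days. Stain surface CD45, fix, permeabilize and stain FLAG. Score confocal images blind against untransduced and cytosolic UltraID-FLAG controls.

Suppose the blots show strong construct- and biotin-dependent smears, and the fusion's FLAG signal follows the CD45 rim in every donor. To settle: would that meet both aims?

The blot first has to distinguish your enzyme from everything else that binds streptavidin. HEK293T cells contain biotinylated carboxylases, but these give a few discrete bands that also appear in the untransfected lane. Serum supplies a little biotin, which could cause some labeling before the pulse, and your no-added-biotin lane measures that. Labeling after lysis is unlikely to contribute much, because washing removes free biotin and RIPA dilutes the ATP. RIPA may leave some palmitoylated LAT in the pellet, but that would weaken a smear rather than create one.

For the imaging, the CD45 stain could do more than mark the surface. Its fluorescence could bleed into the FLAG channel, or an anti-mouse secondary could recognize both antibodies, producing a perfectly matching rim. Residual activation antibodies might also attract that secondary. However, each of these would affect untransduced cells too, so your control would expose them. Antibody-induced patching could rearrange CD45, but it has no obvious way to bring intracellular LAT to the surface. Permeabilization is likewise more likely to strip membrane signal than to invent it.

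The most serious alternative is that a T cell's large nucleus squeezes its cytoplasm into a shell resembling a membrane outline. Cytosolic UltraID-FLAG is the right comparison, since it shares that geometry and processing, and activated cells have more cytoplasm to help separate the patterns. Some vesicular FLAG would be normal for LAT. Finally, you measure activity and location in different cell types, but the ligase faces the cytosol in both and needs only biotin and ATP. That leaves labeling efficiency in T cells unmeasured, which goes beyond your stated aims.

I would go ahead as planned. Provided the rim scores as distinct from both controls, I am fairly confident those results would meet both aims, with little risk that processing produced either. You could report that the fusion is enzymatically active in HEK293T cells and reaches the plasma membrane of primary T cells at confocal resolution.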